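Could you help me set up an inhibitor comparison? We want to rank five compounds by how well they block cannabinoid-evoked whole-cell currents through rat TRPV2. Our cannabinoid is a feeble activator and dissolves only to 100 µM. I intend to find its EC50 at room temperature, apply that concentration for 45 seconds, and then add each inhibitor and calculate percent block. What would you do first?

Prime each cell with one agonist-free heat ramp to about 60 °C, then do all the pharmacology at a constant 42 °C. Priming makes the response large, and the sustained warmth helps it finish in time. At room temperature, even a primed current can keep growing for minutes. That would distort your EC50, and continued growth during inhibitor application would hide some of the block.

Work calcium-free and replace the coverslip after every cell. Once the 42 °C baseline is steady, take 10, 30, 60 and 100 µM agonist each to a plateau. Subtract the baseline and fit a Hill curve at the voltage you will use for ranking. Accept this apparent EC50 only if the upper concentrations level off.

In freshly primed cells, let the response to that concentration settle, add inhibitor, and let it settle again. Percent block is 100 × (1 − I_after/I_before), using baseline-subtracted currents.

Experience with this heating scheme is narrow, so confirm that vehicle additions leave the plateau flat and heated untransfected cells stay tight. Your ranking will apply to heat-primed channels at 42 °C.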